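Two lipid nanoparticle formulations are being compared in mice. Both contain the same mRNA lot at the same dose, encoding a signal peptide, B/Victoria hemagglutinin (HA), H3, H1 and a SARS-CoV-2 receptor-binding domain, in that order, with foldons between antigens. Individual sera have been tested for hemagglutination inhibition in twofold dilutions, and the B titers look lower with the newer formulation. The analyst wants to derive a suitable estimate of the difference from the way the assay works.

A hasty conclusion would blame the fusion layout and send the construct for redesign. That problem arises when another domain precedes B HA, which can reduce titers despite foldons and long linkers. Here B directly follows the signal peptide, and both groups received identical RNA, so the ordinary formulation comparison applies.

A titer is the reciprocal of the last dilution that prevents agglutination. If the series starts at 1:10 and inhibition persists through k further doublings, the titer is T = 10 × 2^k. Hence log2 T = log2 10 + k, and each well adds one unit on this scale.

Average the log2 titers within each group, and let d be the newer formulation's mean minus the older one's. The starting dilution cancels. Because each geometric mean equals 2 raised to its mean log2 titer, their ratio is 2^d.

Obtain a two-sample t interval for d, with limits L and U, and report 2^L to 2^U. Repeat for H3 and H1, interpreting each ratio as an estimate of the formulation's effect.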